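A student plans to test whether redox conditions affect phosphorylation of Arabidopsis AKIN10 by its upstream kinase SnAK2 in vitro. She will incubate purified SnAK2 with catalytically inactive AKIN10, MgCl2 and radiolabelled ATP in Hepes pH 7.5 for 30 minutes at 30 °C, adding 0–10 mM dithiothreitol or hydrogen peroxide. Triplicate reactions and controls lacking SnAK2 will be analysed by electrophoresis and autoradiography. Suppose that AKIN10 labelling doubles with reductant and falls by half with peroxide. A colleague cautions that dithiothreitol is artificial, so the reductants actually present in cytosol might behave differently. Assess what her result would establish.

Let's start with what could run out. We have perhaps 1 µM protein, so roughly 10 µM cysteine, against 1–10 mM reagent. That is at least a hundredfold excess, and air oxidation consumes little dithiothreitol in 30 minutes. An ordinary exposed thiol reacts with peroxide at roughly 1–10 per molar per second, giving a half-life of about 1–12 minutes at 1 mM. Oxidation therefore has time to act, although some phosphorylation will precede it. That head start, or depletion of ATP or AKIN10, would tend to shrink the differences, so her twofold changes may understate the effects on rate.

Now we can weigh the colleague's point. Dithiothreitol has a midpoint potential near −330 mV at pH 7, against −240 mV for glutathione. However, cytosolic glutathione is millimolar and almost entirely reduced, putting its working potential near −310 mV, and thioredoxins and glutaredoxins speed the exchange. Dithiothreitol would mislead us about cells if it opened an unusually stable disulfide that these systems could not. That is possible, but reversal of ordinary oxidation acquired during purification is likelier, and peroxide independently moves labelling the opposite way. Her question is also about redox sensitivity in vitro, for which dithiothreitol is a suitable tool.

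We should also ask which protein responds. Inactive AKIN10 and the controls lacking SnAK2 let us attribute labelling to SnAK2, but both proteins meet the reagents. Oxidation could impair the enzyme or make AKIN10 a poorer substrate, and the gel would look the same.

So her result would establish that phosphorylation of AKIN10 by SnAK2 is redox sensitive in vitro, favoured by reduction and inhibited by peroxide across a roughly fourfold range. It would not identify the responsive protein or demonstrate regulation in plants. Pretreating each protein separately would address the first question, and a glutathione redox buffer would be a useful step towards the second.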